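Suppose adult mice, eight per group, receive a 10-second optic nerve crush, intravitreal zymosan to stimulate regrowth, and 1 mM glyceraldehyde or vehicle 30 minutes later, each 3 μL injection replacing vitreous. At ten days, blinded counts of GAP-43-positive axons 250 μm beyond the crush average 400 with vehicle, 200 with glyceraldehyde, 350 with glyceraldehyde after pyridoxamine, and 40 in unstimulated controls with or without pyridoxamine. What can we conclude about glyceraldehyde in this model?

Zymosan raises the count from 40 to 400 axons, and glyceraldehyde cuts that to 200. Two 3 μL injections are large for a mouse vitreous of roughly 5 μL, so could pressure or injection injury explain the loss? That would require more damage in the glyceraldehyde group, but vitreous is replaced, which limits the pressure rise, and vehicle eyes undergo the same procedure and regenerate well. The comparison holds.

Pyridoxamine restores 150 of the 200 lost axons. It leaves unstimulated counts at 40, so it appears to counter glyceraldehyde without driving growth itself. This fits the chemistry, since glyceraldehyde readily glycates proteins, while pyridoxamine traps reactive carbonyls and limits the formation of advanced glycation end products. The counts measure net regeneration, which includes both ganglion cell survival and axon extension.

Provided the differences exceed the variation between animals, glyceraldehyde roughly halves zymosan-stimulated optic nerve regeneration at ten days. Pyridoxamine prevents about three quarters of that loss, supporting glycation or related carbonyl stress as the cause.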